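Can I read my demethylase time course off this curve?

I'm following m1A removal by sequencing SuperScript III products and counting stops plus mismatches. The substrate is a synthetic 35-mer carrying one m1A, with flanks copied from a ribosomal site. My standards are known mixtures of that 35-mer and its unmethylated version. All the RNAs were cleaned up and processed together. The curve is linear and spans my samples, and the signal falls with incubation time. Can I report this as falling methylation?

Yes. Trouble arises when you compare different sites or apply an oligonucleotide curve to native RNA. Reverse transcriptase sometimes copies m1A correctly, and how often can differ between sites despite similar flanks, so a weaker signal need not mean less methylation.

Your standards and samples, however, present the same site in the same molecule under the same protocol. The curve already accounts for that silent bypass. Fit signal against the methylated fraction, convert each time point using (signal − intercept)/slope, and report the decline with its replicate error.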